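Whenever you digest or extract something, you risk removing more than you meant to. Microbiologists shave bacteria with protease to learn what is on the surface. But if the envelope leaks, soluble proteins inside go too, even while an anchored control looks fine.

Biochemists precipitate proteins and unfold them to speed import into mitochondria. With strongly targeted proteins, import can drop, probably because accompanying helpers have been lost. In both cases, the vulnerable component is one that nobody was watching.

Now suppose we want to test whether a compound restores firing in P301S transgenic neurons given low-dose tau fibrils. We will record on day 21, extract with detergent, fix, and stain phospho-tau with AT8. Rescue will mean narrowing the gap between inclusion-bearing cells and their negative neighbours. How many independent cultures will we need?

Notice that our baseline is chosen after a stripping step, which favours whatever holds on hardest. Inclusions stay, like that anchored protein. Early phospho-tau can leave, as those helpers probably do. If half the neighbours are equally impaired, the gap halves, and we need roughly four times the replication.

So before calculating, find out whether extraction is hiding widespread seed-induced staining, because labs get differing answers. Fix seeded and unseeded cultures in 4% paraformaldehyde, and permeabilise afterwards. Does AT8 separate them? Then classify unextracted, keeping early pathology apart. Is it high in both, as viral overexpression sometimes makes it? Then score just inclusions, by MC1, pFTAA or extraction. Finally, compare the neighbours' firing with unseeded P301S cultures, and size the experiment using the reference that holds up.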